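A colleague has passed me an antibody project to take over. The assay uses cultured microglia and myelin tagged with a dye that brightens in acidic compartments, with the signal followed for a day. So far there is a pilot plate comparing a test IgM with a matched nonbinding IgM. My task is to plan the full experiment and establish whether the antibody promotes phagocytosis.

What would "promotes" mean? The cells must take up more than they would without antibody, and the pilot never measured that. Nonbinding IgM can lower the day-long signal, so a gap between the two antibodies could come from either one.

Every plate therefore needs vehicle wells containing cells and myelin. I will match antibody doses and buffers, remove preservatives, and supply complement with 0.5% serum that has not been heat-inactivated. Imaging every two hours will give me background-subtracted curve areas for test (T), control (C) and vehicle (V).

I want at least three independent experiments, each yielding T/V, C/V and T/C, with confidence intervals calculated from the log ratios. The decision rests on whether the whole T/V interval is above 1. If it is, T/C then addresses specificity. Success on T/C alone leaves stimulation unproven.

I should not presume that our control suppresses, since the evidence is narrow and the mechanism untested. I will report all three ratios and bring in another nonbinding IgM if C/V strays from 1.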